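A flat trace can tempt a hasty reader to declare a bacteria-bursting enzyme inactive. Some impaired variants leave a cell suspension cloudy for an hour before clearing it quickly. A run designed around the normal enzyme misses them, as any deadline can miss subjects slower than those that set it.

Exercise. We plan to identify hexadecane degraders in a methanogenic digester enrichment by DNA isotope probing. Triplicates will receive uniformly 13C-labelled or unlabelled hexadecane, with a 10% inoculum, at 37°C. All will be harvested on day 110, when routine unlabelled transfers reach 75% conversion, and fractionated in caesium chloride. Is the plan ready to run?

Solution. The endpoint has been validated for only one treatment, so lateness in the other would read as inactivity. The unlabelled transfers stand for the normal enzyme. The labelled bottles could still be lagging, giving too little heavy DNA to reveal the degraders.

The plan needs revision. Despite an ordinary isotope effect of just a few percent, methanogenic cultures can degrade fully labelled hexadecane many weeks late, for unknown reasons. Allow 220 days, monitor methane against substrate-free bottles, and harvest each treatment at 75%. If dates must be set now, choose about 100, 110 and 125 days for controls, and 115, 155 and 185 for labelled bottles. Measure each bottle's conversion before extraction, and pair them accordingly.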